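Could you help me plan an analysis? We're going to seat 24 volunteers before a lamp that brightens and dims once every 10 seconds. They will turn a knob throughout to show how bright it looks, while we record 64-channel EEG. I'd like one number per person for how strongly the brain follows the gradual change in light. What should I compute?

Use the 0.1 Hz peak after removing transients, and add runs without the knob. The customary sum over harmonics could overstate slow following, because continuous rating adds weak harmonics with tones. Nobody has established whether this extends to light, so your control matters.

Collect 15 trials of 30 seconds in each condition with identical illumination. High-pass at 0.02 Hz and use an average reference.

For every trial, make a smoothed copy with a 0.5-second moving mean. Make a second copy by passing the first through a 2-second median filter and a Gaussian of 1-second full width at half maximum. Subtract the first copy from the trial and add the second.

Fourier transform and average log power across trials. Your number is the value at 0.1 Hz minus the mean of the two adjacent bins. Test it against zero across volunteers at electrodes chosen beforehand.

Compare conditions before and after filtering. If filtering removes the harmonics, measure the transients separately. If harmonics need the knob, report them on their own. If rating shifts the fundamental, take each person's number from the watching-only runs.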